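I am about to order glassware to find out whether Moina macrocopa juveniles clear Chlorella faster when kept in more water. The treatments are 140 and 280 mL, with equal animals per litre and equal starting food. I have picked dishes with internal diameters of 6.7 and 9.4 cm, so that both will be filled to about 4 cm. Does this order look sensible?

Change the larger dish. Widening at a fixed depth generally raises clearance, whereas deepening at a fixed width lowers it, apparently because Moina swim more slowly in relatively tall water. Your depth-to-diameter ratio falls from 0.60 to about 0.42, so shape could pass for a benefit of volume.

Fix the ratio r at 0.60 and calculate diameter as (4V/(πr))^(1/3). For V = 280 mL, order dishes 8.4 cm wide, which fill to 5.0 cm. Proportional scaling has not been directly validated, so ideally check that the volume comparison holds at a second ratio too.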